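Super-resolution microscopy is supposed to tell us how many silica nanoparticles a cell has taken up. You count the bright spots. But one spot can contain several particles, and without serum, whose proteins probably keep them apart, they can form masses that no software can divide.

Now think of testing a magnetic separator with RNA-loaded beads. In pure water they stick together, probably through the RNA, and each cluster behaves as one big, easily captured bead. The separator looks better than it is. In both fields, you think you are measuring individuals when you are measuring groups.

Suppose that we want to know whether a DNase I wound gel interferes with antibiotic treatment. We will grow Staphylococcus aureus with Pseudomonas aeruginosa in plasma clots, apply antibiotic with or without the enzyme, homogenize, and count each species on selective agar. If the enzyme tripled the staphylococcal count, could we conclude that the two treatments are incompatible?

Notice that we would be reading a number of objects as a number of individuals. Divide the same individuals into smaller parties, and that number climbs. Our cells are the nanoparticles or beads, and whatever lands on the agar is the spot or cluster. What the analogies cannot tell you is that staphylococcal aggregates can survive a homogenizer, and that DNase I releases single cells from them. So the enzyme probably increases colonies per living cell, and we might warn against a combination that actually kills more.

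A tripled count, then, establishes neither interference nor lack of benefit. It doesn't prove hidden killing either, and real growth remains possible. Run the enzyme alone against vehicle, and see whether counts rise with no antibiotic to interfere with. Then look at the very suspensions you plate. If they are unequally clumped, wash out the antibiotic and try brief digestion or mild sonication on half of every sample. Check that this spares a dispersed culture, and judge compatibility only when counts level off and particle sizes match.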